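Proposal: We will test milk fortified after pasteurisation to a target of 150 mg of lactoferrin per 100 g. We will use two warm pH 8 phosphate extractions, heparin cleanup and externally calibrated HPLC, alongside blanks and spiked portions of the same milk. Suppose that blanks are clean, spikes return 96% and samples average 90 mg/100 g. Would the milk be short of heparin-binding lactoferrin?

Review: A low figure after extraction and capture can reflect the method, because external standards do not share the sample's losses. Labs' lactoferrin recoveries are mixed, especially from partially hydrolysed formula, which is why each product must be checked.

For that to explain your result, about 40% would have to go missing in preparation. Your spikes, in this very milk, would show a loss of only 4%, in keeping with plain phosphate's usual performance in milk. The pH 6.0 buffer with urea, salt, EDTA and detergent is meant for low recovery, so keep your present buffer and report the shortfall.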